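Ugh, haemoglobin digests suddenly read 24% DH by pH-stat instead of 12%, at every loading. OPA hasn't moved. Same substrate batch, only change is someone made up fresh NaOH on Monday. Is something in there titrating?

Probably not. My bet is that Monday's NaOH is half the strength you think it is. The pH-stat calculates DH from volume times assumed molarity, so half-strength base doubles the result at every loading, while unchanged OPA says the digestion itself is the same. Something extra titrating in the vessel would more likely add a fixed volume, inflating the low loadings most.

Standardise the bottle against dried potassium hydrogen phthalate, sampling through the burette. In about 50 mL of freshly boiled, cooled water, 204 mg should take 10.0 mL of 0.1 M NaOH or 2.0 mL of 0.5 M to the phenolphthalein endpoint. Certified HCl will also do. If it takes twice the expected volume, you have your answer. Remake and standardise the base, then flush the burette and tubing thoroughly.

If the strength matches the label, check that the label matches the method. A bottle correctly made at 0.5 M does exactly this when the spreadsheet still says 1 M. Also look for air drawn into the burette during the bottle change, since the titrator counts that as delivered base. Dispensing 5 mL onto a balance will show it.

Carbonate from old pellets or stock is the next candidate, because it neutralises less acid at digest pH, though it is unlikely to give a clean doubling. Titrating against HCl would reveal it as a second inflection. Replace the base with a commercial volumetric solution and fit a soda lime guard tube.

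If all that passes, recalibrate the electrode at digest temperature and run haemoglobin without enzyme for the usual time. Steady base consumption there points to CO2 uptake or drift, so cover the vessel and subtract the blank.

Keep Monday's bottle until you have measured it. If concentration is the fault, you can rescue this week's runs by multiplying each DH by the true molarity over the assumed one.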